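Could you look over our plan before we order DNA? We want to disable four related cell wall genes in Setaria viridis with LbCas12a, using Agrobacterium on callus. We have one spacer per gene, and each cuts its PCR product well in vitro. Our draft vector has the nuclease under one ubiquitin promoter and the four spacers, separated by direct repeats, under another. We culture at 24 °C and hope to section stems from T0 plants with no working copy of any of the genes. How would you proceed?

The usual approach is to express a compact array strongly and let Cas12a cut out its own guides, but that ability does not guarantee complete knockouts in regenerated plants. In rice, such an array can leave most lines incomplete, even with its own strong promoter and a ribozyme at each end. Approaching full biallelic editing there takes both a dedicated Pol II guide cassette and ribozymes around every crRNA. The reason is unknown.

1. Keep your two strong Pol II promoters. Avoid moving the whole guide transcript under one U6 promoter, which can fail badly.
2. Rebuild each guide as a hammerhead-crRNA-HDV unit, and join the four in tandem by Golden Gate assembly. This is the change that matters most.
3. If the vector becomes too large, put the nuclease and array on one transcript, ending the array with an extra direct repeat. Accept fewer complete knockouts, since individual ribozymes will not rescue that layout.
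4. Check the ranking in Setaria. It rests on few guide sets in rice cultured at 32 °C, and results differ among labs. Transform your draft and the rebuilt vector with identical spacers at your own temperature, and regenerate at least 30 independent lines each. Three lines would reveal only a gross failure.
5. Call every site wild type, monoallelic, biallelic or chimeric, and confirm restriction assays by amplicon sequencing. Rank the vectors by f, the observed fraction of lines biallelic at all four sites.
6. For a 95% chance of at least one complete knockout, generate at least ln(0.05)/ln(1-f) lines, rounded up. If f were 0.1, you would need 29, whereas an f of 0.7 would require three.

Expect lower rates if you later add many more targets. If one site lags, suspect its spacer before its distance from the promoter.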